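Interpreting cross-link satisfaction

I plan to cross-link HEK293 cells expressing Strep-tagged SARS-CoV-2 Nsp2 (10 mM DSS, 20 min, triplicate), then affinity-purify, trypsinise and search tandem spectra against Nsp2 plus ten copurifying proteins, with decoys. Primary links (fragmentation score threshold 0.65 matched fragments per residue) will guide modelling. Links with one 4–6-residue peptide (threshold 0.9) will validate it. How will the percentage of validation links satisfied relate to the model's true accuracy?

The percentage should be a reasonable guide to the accuracy of the overall fold and domain arrangement. A correct model should satisfy most validation links, while one with misplaced domains should violate many of the links between them.

Peptides of 4–6 residues yield few fragments, so could these links often be chance matches? That would require many alternative candidates fitting both the precursor mass and the spectrum. Eleven proteins supply only roughly a hundred short, linkable peptides, so once the longer partner is identified, an accurate mass leaves very few options. You also demand 0.9 matched fragments per residue, well above the primary threshold, and your decoys estimate the remaining error. False matches should therefore be a small minority. They would tend to join distant residues, slightly lowering a good model's score. For illustration, 5% false links could reduce 90% satisfaction to about 86% at worst, leaving the interpretation unchanged.

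Count unique residue pairs that were not used in modelling, and score them as satisfied at Cα–Cα distances up to about 30 Å. That generous reach means the percentage measures agreement at the level of domains, in the regions the links cover, and does not convert into an RMSD. Links between residues far apart in sequence are the most informative, and high satisfaction among those is good evidence that the architecture is right.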